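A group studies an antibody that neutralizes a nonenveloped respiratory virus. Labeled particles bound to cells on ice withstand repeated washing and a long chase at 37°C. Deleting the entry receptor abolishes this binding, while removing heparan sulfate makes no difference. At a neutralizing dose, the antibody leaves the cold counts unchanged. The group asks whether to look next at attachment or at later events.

Most people would compare the cold counts and move on to later events, and here that is right.

The washed signal is the sum of tethered and receptor-bound particles. When tethering dominates, as it may with cytomegalovirus, an inhibitor can spoil firm attachment without changing that sum, and a 37°C binding assay is needed.

Here, receptor deletion eliminates the signal, so the tethered term is negligible. The count therefore already measures firm receptor binding. A treated-to-control ratio near one shows that this binding is spared. Proceed to uptake and uncoating assays.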